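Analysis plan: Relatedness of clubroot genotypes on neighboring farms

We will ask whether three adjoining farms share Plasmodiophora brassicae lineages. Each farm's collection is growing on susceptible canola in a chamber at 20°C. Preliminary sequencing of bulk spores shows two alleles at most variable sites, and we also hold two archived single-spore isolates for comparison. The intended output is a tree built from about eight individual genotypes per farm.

Bulk reads cannot reliably show which alleles belong together, and single-spore inoculations fail too often to supply our sample. Each new isolate will therefore descend from one host cell's entire spore content, which generally infects successfully and yields a nearly pure isolate.

Mature, undecayed five-week galls will be chopped and digested in protoplast buffer (1% cellulase, 0.5% pectolyase, 90 minutes, gentle shaking, darkness, room temperature). Unbroken cells lacking internal boundaries will be washed clear of free spores. Each will be gently bead-vortexed in 100 µL of water for about 12 minutes and applied to three six-day-old susceptible seedlings, for harvest after five weeks.

Because dominance of one genotype per cell is only inferred, purity will be measured. Purified spores of parents and isolates will be sequenced to at least 40× under common filters of depth at least 10 and minor-allele frequency at least 5%. Heterogeneity will equal mixed SNPs divided by all called SNPs. Only isolates at about 1% or below will enter the tree, and the rest will be re-isolated. The archived isolates face the same test, since single-spore origin does not guarantee purity.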